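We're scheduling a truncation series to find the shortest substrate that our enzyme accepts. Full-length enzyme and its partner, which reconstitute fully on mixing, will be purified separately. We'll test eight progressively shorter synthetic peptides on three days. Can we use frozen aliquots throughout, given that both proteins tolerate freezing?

Deletions and reconstitution together give me pause, since purified parts can lack support that they had in the cell. Bacterial Tat export machinery, for example, stalls in artificial membranes lacking one glycolipid. Likewise, a truncated enzyme may bind its partner yet need co-expression to be active, probably for protection against aggregation, even when its full-length parent doesn't.

That requires a shortened enzyme, and all your deletions are in the substrate. Every peptide meets the same intact, active complex.

Go ahead with single-use aliquots. Mix enzyme and partner each day, run all eight peptides together, and express each initial rate relative to that day's rate with the longest peptide.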